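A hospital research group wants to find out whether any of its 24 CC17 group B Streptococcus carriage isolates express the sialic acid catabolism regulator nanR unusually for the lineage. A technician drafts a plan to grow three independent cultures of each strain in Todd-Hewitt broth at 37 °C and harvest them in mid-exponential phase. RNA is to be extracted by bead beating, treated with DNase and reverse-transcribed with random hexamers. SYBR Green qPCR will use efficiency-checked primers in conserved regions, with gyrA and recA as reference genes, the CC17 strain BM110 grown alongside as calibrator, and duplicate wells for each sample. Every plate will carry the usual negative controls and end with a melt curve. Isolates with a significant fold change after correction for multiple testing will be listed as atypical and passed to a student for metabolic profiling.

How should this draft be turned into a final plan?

The measurement itself is sound. SYBR Green reports any double-stranded product, but melt curves and negative controls, assuming these include reactions without reverse transcriptase, cover primer dimers and residual DNA. Conserved primer sites make allele bias unlikely within one clonal complex. Although recA responds to DNA damage and gyrA to supercoiling, a substantial disturbance in either should show as disagreement between them.

Todd-Hewitt broth supplies glucose, which can repress genes for using other sugars, so differences that appear only on induction by sialic acid could be missed. That limits the result to expression in rich medium. It does not invalidate the comparison, since a regulator is likely to have measurable basal expression and all strains are harvested at the same phase.

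The larger risk lies with BM110. As calibrator it merely sets the scale, but once each fold change is tested against it, it also becomes the definition of normal for CC17. Nothing stated shows that its nanR expression is typical, and any single strain may carry regulatory quirks of its own. If it happened to express threefold more than most of the lineage, ordinary isolates would be listed as atypical, while a truly high expresser resembling it would pass unnoticed. Replication and correction for multiple testing would not remove that error. Whether BM110 really is unusual is unknown, but the 24 isolates already offer a better estimate of the lineage norm at no extra cost.

The final plan should keep the bench work and change the rule for calling an isolate atypical. Each isolate's mean normalised log expression should be compared with the median of all 24, using cultures as replicates. An isolate should go for metabolic profiling only if its difference is significant after correction and exceeds a preset margin, such as three scaled median absolute deviations of the isolate means. BM110 stays on the plates to link the runs.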